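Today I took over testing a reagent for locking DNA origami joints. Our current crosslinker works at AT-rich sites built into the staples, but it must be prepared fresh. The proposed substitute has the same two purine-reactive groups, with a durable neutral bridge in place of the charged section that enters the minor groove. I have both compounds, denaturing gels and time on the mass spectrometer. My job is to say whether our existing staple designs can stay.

My first thought was to try one existing joint and raise the dose if the band looked weak. But I need to ask what the charged section did at each kind of site. A cationic hydrogen-bond donor is drawn into the electronegative AT-rich groove, and it clashes with guanine amino groups. Losing it could hurt binding at our joints while opening up GC sites. Nothing makes those changes stop at a tie, since the remaining scaffold has preferences of its own. I could have a fully reactive compound that barely touches our joints and crosslinks elsewhere.

First, I will design matched duplexes with just one candidate site each, because overlapping sites can inflate yield. I will substitute GC pairs at central, reacting and flanking positions, singly and doubly, since one may be tolerated where two are not.

Second, I will run both compounds on every duplex, matching buffer and pH. The existing joint cannot be the substitute's only positive control.

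Third, I will find each compound's best substrate and use it to set an exposure below saturation. From denaturing gels, I will calculate crosslinked intensity divided by crosslinked plus uncrosslinked intensity. Effective doses differ, so I will rank sites within each compound.

Fourth, I will locate the reacting bases by heat depurination, piperidine cleavage and mass analysis of the fragments. An absent crosslink band could hide attachment to just one strand.

Fifth, I will compare the intact crosslinked duplex's added mass with the expected value, remembering that isomers weigh the same.

The staples can stay if rankings and reaction sites match, including where the current reagent fails. Support for reversal is narrow, and the mechanism explains tolerance of GC better than a preference for it, so I will let the panel decide.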